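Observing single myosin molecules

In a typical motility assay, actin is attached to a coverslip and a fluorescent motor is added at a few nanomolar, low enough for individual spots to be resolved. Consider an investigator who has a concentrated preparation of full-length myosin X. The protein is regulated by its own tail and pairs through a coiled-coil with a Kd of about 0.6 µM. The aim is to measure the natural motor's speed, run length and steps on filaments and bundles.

Begin with the native protein, and dilute it only at the moment of loading. Handled this way, myosin X provides enough active dimers without cargo, activating lipid or an engineered zipper.

An equilibrium calculation suggests otherwise. At total chain concentration C, the monomer concentration is M = (Kd/4)(√(1 + 8C/Kd) − 1). The dimeric fraction, f = 1 − M/C, is thus 84% at 10 µM and only 2% at 7 nM. However, a newly diluted solution starts with the composition of its stock and relaxes according to

f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t).

Because Kd is a ratio of two rates, it does not specify either one, and a lifetime calculated from a generic on-rate cannot exclude success. Neither can autoinhibition, because the assay picks out whichever molecules are active.

The procedure is as follows.

1. Label the motor far from its tail with a strictly monomeric fluorophore.
2. Store it near 10 µM, well above Kd.
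3. Complete the chamber first. Then dilute to several nanomolar and load without delay, never reusing a dilution.
4. Collect 5–10 frames per second for a few minutes. At 30 °C in 50 mM KCl and 1 mM ATP, expect runs of about three seconds, covering roughly 2 µm on fascin bundles and under 1 µm on single filaments. Lower ATP to about 2 µM to see steps.
5. Establish the useful recording period by plotting runs per actin length per minute against time since dilution, moving to unbleached fields. A lower count in a deliberately aged dilution supports dimer carryover.

Should a forced dimer be necessary, join the complete antiparallel coiled-coil to a leucine zipper through about twenty flexible residues. Other geometries can cost half the speed or more on bundles, so verify speed and steps against full-length protein on both tracks.

The evidence covers only myosin X, and slow dissociation remains an inference. The procedure cannot rescue a stock too dilute to pair or dimers that separate before loading is complete.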